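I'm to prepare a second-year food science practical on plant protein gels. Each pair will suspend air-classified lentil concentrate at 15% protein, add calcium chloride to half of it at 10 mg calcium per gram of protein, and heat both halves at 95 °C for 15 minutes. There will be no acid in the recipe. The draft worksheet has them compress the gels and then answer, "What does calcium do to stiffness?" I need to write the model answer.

A rushed model answer would say "calcium makes the gel less stiff", and I'd be awarding marks for a conclusion the test can't support. In these lentil gels calcium reduces hardness, a large-deformation property, while the small-strain modulus G′ stays without clear change.

So the worksheet needs a rheometer station. Each pair will set replicate portions from their own suspension, with and without calcium, and hand some over for G′ at 1 rad/s, at a strain I've checked is in the linear range. They'll compress the others and photograph a freshly cut surface. Their results table gets separate columns for hardness, G′ and appearance.

Someone will spot holes and blame bubbles. I'll accept that as a possibility, alongside a coarse, brittle network, and point out that the pictures can't settle it.

For the expected pattern, my answer will read, "The calcium gel has lower hardness, but G′ gives no clear sign that it is less stiff." I'll give credit for a stiffness claim only when it cites G′.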